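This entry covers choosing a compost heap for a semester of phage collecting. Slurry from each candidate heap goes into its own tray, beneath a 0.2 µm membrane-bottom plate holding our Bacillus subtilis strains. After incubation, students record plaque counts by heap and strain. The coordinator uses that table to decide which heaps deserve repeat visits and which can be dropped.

Drop a heap only if its negative wells kept their volume.

1. Remove the underdrain so the membranes can contact the slurry.
2. Seed each strain near 10^5 CFU/mL with 1 mM CaCl2, in both broth and 0.5% agar, because some phages multiply better in agar.
3. **Close every well tightly with adhesive PCR film.** Loosely lidded wells shrink even while touching slurry, which depresses broth titres and can leave agar blank. A productive heap then looks barren. Phages need no wicking to enter, and aerobes can support enrichment under film.
4. Lid the tray and wrap it with Parafilm to conserve moisture. Try 68 hours at 20 °C and 100 rpm.
5. Inspect volumes. Shrinkage calls for resealing and repeating before ranking heaps.
6. Mix 100 µL of phage buffer into agar wells. Spin all enrichments through a fresh, intact filter plate at 2,000 × g for 10 minutes to remove cells, then assay.
7. Confirm amplification from a reservoir containing 10^6 PFU/mL of known phage, because the cover's effect is not established for every host.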